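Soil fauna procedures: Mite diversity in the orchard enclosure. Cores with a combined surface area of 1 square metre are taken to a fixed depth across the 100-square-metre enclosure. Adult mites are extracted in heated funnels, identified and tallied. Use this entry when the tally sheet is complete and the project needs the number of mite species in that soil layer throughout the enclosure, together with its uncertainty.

A quick calculation with Fisher's species-count variance will make the total look far too certain. That variance settles near α ln 2, where α is the logseries diversity parameter, however little soil was examined. With 1% cored, the actual standard error is around three to five times greater, even under a correct model.

1. Record species observed s, individuals n, cored area a and enclosure area A. Precision depends on these, so recalculate any inherited standard error close to √(0.69α).

2. Test the logseries, because everything below assumes it. Look for about twice as many singletons as doubletons, and apply a chi-squared test.

3. Solve s = α ln(1 + n/α) numerically. Calculate ω = aα/n, which links abundance to area, and the total S = α ln(1 + A/ω).

4. Calculate the variance, which is the step that most changes the reported margin. Put U = S − s, x = a/(a + ω) and X = A/(A + ω). Then Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). The first term allows for chance in the number missed, and the second for uncertain parameters. Give S ± 1.96√Var(S).

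5. Simulate to verify the calculation. Repeatedly draw a species count from Binomial(S, p), rounding S and using p = ln(1 + a/ω)/ln(1 + A/ω). Assign each species an abundance k ≥ 1 with probability proportional to xᵏ/k, and refit. The spread of estimates should match your standard error, and about 95% of intervals should contain S.

6. Do not use nonparametric richness estimators as a check. They are lower bounds and can fall short by a third to a half.

7. Label the result as conditional on the model. Clumping is not included, and a good fit in cores cannot prove an enclosure-wide logseries. Lognormal abundances can inflate the estimate by half or more, and geometric ones can double it. Field support reaches only to twice the sampled area.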